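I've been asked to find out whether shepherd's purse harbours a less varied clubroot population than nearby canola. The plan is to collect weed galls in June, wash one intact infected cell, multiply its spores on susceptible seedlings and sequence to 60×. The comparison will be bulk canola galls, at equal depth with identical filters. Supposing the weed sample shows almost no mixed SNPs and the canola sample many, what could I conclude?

Shallow sequencing can hide minor alleles, but both samples will have the same ample depth.

What bothers me is that one sample passes through a single tiny compartment and the other doesn't. Thousands of offspring from one enclosure may have hardly any separate ancestors, so uniformity can come from the sampling itself.

My enclosure is the weed's root cell. I could credit the weed with filtering out genotypes when I had removed them myself. That is only a suspicion for field-collected weed galls, so I'll sequence their bulk spores too. If picking and regrowth cause the narrowing, the bulk should be much more mixed than the isolate. The host comparison must be bulk against bulk.

In fresh, chamber-grown canola galls, one intact, washed cell usually gives a nearly pure isolate from a very mixed parent, probably because one genotype dominates each cell. It also establishes far more reliably than one spore. So my isolate could say little about the weed's diversity, but might be valuable for resistance testing. I'll raise several, divide mixed SNPs by all called SNPs for each, and keep those at about 1% or less.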